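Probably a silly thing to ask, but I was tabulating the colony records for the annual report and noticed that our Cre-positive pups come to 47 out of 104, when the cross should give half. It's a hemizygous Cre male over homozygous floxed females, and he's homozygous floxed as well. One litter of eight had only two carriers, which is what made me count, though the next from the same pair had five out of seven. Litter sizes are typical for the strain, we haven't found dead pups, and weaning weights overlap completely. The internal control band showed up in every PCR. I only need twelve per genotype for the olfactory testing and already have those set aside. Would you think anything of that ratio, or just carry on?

I'd carry on. Your 47 out of 104 is 45%, which is entirely consistent with the half you expect from that cross. The expected count is 52 with a standard deviation of about five, so you are only one standard deviation below it. A departure at least that large, in either direction, happens by chance nearly four times in ten. With 104 pups, anything from about 42 to 62 carriers would be unremarkable.

The litter that caught your eye is ordinary too. Two or fewer carriers out of eight turns up in about one in seven litters of that size, and those two litters together come to seven out of fifteen, as close to half as they could get.

Your other observations agree. Normal litter sizes, no dead pups and overlapping weaning weights give no hint that carriers are being lost or struggling, and the internal control band argues against failed PCRs being scored as negatives. I wouldn't regenotype or breed extra litters to check.

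For the annual report, you could write: "Of 104 pups genotyped, 47 (45%) were Cre-positive, consistent with the expected 1:1 ratio (two-sided exact binomial test, p = 0.38)." Keep that count, since it will also serve if a reviewer asks whether the mutants occur at Mendelian frequency, and go ahead with the olfactory testing on the twelve per genotype you have set aside.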